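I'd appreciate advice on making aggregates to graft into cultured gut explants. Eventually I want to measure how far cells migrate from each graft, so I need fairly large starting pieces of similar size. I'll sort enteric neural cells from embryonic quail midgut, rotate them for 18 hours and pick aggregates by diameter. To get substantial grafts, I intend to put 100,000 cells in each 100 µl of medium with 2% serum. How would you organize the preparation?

Spread those cells over about three times as many tubes. Your proposed loading is 1.0 million cells/ml, which gives a great many small aggregates. Diameter is larger, and roughly constant, at 0.17–0.5 million, and has already dropped by 0.67 million. The reason remains uncertain, but concentrating the cells would work against your need for large grafts.

1. Mix one sorted pool and dispense 30,000 cells per 100 µl, giving 0.3 million cells/ml.

2. Keep that density, the sorting gates, the rotation speed and the incubation time the same for every batch. Otherwise, differences in starting graft size could complicate your migration measurements.

3. Measure a pilot batch at 18 hours. If the aggregates are too small, continue for up to 48 hours. Average diameter will increase, although sizes will also spread more widely.

4. Pick round, compact aggregates within a preset diameter window, and record each one's size before grafting.

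Choose the earliest harvest time that supplies enough suitable pieces, and use it at 0.3 million cells/ml for the whole grafting series.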